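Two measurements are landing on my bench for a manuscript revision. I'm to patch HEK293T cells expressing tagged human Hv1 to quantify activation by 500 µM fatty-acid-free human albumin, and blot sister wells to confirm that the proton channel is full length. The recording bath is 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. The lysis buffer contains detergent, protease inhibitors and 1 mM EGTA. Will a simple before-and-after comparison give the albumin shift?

Seeing EGTA and Hv1 on the same page makes me look at where the chelator goes. When HEK293T cells expressing the human channel are recorded in 1 mM EGTA, their activation curve sits roughly 40 mV to the left, and albumin's action is hidden. Mine goes only into the lysis buffer, on separate wells. No cell that I patch will encounter it, and the recording bath is already the right one for seeing albumin work.

So the simple comparison stands. I'll fill pipettes with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5 and hold each cell at −60 mV. Pulses lasting 1.5 s, spaced 10 s apart, will run up to +60 mV, first in bath and then in albumin. Using the reversal potential Vrev, I'll convert currents with G = I/(V − Vrev), fit Boltzmann curves and subtract the first midpoint from the second.

Both buffers stay as they are, and I'll plate cells for the recordings and the blot together.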